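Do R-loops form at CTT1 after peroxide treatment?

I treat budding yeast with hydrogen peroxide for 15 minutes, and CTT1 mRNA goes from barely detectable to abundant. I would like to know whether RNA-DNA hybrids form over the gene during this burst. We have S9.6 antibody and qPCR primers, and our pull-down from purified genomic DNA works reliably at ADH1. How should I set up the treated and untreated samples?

Best answer: Most people would run the S9.6 pull-down (DRIP) and trust it if ADH1 came up. However, DRIP sees only hybrids that survive extraction and digestion. Those at a freshly induced gene can be missed, probably because they are unstable, so ADH1 cannot validate a blank at CTT1.

Fix the cells first and immunoprecipitate tagged RNase H1, which binds hybrids. This is called R-ChIP.

Express FLAG-tagged RNase H1 from a tet-off promoter, removing doxycycline 16 hours before harvest. Prepare treated and untreated cultures of this strain and an empty-vector strain. Before any pelleting, add 1% formaldehyde for 10 minutes at culture temperature. Quench with glycine, lyse, sonicate and capture on anti-FLAG agarose. Wash, reverse the crosslinks and purify the DNA for qPCR.

CTT1 signal should rise with peroxide and exceed both an intergenic site and the treated empty-vector sample, since heavy transcription creates ChIP background.

Occupancy is indirect evidence, and the advantage over DRIP is unproven for peroxide. You can check it by splitting cultures between both assays.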